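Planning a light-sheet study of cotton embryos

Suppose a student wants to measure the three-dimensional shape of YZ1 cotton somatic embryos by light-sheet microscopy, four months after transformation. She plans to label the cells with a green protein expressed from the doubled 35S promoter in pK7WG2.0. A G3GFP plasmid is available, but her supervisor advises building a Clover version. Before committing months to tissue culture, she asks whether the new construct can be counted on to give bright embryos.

With the available plasmid, she would get strongly fluorescent callus followed by pale embryos. An early inspection would give no warning, since G3GFP looks as good as Clover in callus and also performs well in transient tobacco assays. Why it fades has not been worked out.

The answer to her question is yes. With this cultivar, vector and promoter, Clover stays bright in four-month embryos and remains visible in regenerated plants and their offspring. The same is true of sfGFP. Their brightness also shows that the promoter can work well in embryos, so there is no need to replace it. The difference between reporters lies in the tissue, and applies under a light sheet as under any other illumination.

Individual transformants vary with any reporter, so she should maintain several independent lines. She should set an unsaturated exposure on the embryos themselves, using empty-vector embryos to measure background. If she later follows the plants, she should image young organs, because the signal dims in older, chlorophyll-rich tissue. Her next step is to build the Clover construct.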